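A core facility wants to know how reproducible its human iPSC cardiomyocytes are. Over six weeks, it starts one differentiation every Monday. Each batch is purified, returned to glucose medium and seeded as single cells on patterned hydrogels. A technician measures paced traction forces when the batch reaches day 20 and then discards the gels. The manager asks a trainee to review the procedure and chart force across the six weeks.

**1. Most people would keep the medium and simply compare the batches. Is that sound?**

Yes. Glucose medium is adequate for one reading near day 20. The trainee should confirm that cells followed pacing, then plot each batch's geometric mean force with an interval calculated on the log scale.

**2. When would the medium be a concern, and does a six-week project qualify?**

Trouble arises when the same isolated cells stay on gels toward day 40. Restoring glucose makes them large and forceful at first, but they are prone to earlier weakening and death, particularly on stiff gels. Remaining in glucose-free lactate purification medium is the default for that work. Here, every point comes from a fresh batch at day 20. No cell grows old enough to be affected, so the procedure can stand.

**3. What if a customer wants cells followed to day 40?**

The facility should then test uninterrupted lactate against glucose for that full period, on every stiffness requested. Reports from different groups conflict, so it needs to verify the benefit in its own cells.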